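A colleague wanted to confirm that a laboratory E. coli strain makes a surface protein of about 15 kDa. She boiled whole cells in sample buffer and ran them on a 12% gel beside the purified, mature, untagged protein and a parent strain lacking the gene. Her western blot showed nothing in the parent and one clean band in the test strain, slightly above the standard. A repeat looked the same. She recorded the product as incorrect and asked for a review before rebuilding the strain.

Mix the purified protein into parent lysate and use that lane as the positional reference. It belongs on the first gel of any such check. Lysate can consistently slow a small protein, so a correct product may sit above its pure counterpart however often the blot is repeated.

She should match the two lysates for growth conditions and cell equivalents, and add the standard before the sample buffer, aiming for the intensity of the test band. She should then run pure standard, spiked parent, test lysate and plain parent side by side. If the test band aligns with the spiked band and is missing from the plain parent, she can keep the strain.

The evidence for this slowing comes from one protein in one gel system, so her own pure and spiked lanes must show whether it occurs, with repeats to set a tolerance. If doubt remains, she can spike the test lysate itself. One stronger band supports a lysate effect, whereas a persistent doublet suggests a real difference. Surface display needs a separate check, such as antibody agglutination.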